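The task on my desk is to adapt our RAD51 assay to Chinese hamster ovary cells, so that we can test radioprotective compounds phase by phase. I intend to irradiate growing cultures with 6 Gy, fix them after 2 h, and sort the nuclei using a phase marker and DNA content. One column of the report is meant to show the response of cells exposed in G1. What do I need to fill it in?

My marker won't show who divided after exposure. Human fibroblasts irradiated before division can appear in G1 with RAD51 foci, so I should test for that in hamster cells. I'll try 50 ng/mL nocodazole in parallel wells, from 1 h before irradiation until fixation, with vehicle and sham controls. It must eliminate anaphases and telophases without weakening S/G2 foci, or I'll try another mitotic inhibitor. Whatever G1 signal a verified block removes is carry-over, and I'll enter at most the remainder in that column.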